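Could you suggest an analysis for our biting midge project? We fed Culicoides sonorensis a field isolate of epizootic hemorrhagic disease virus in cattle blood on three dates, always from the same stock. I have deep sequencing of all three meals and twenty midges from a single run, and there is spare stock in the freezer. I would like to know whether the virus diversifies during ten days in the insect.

Compare substitution spectra across meals and midges before treating the meals as your starting point. Some blood batches may oxidize guanine, creating false G>U calls that survive ordinary filters, raise input diversity and conceal diversification. Support for this is thin and comes from mosquito work, so check your own reads.

Call each sample at equal depth, retaining rare variants. For all twelve changes X>Y, count calls and divide the Y bases at consensus X sites by the total depth there. Orient every segment to its plus strand and list G>U and C>A separately. Since your virus is double-stranded, minus-strand damage could appear as C>A.

Next, map the calls by type. Scattered, rare G>U enriched only in meals suggests damage, whereas enrichment in midges too suggests a shared step. Similar spectra need no correction.

Replace an affected meal with a clean one, or sequence your spare stock. Finally, compute per-site diversity, 1 − Σp² over allele frequencies p, with and without the suspect calls in every sample. See whether the meals converge and whether the midges exceed them.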